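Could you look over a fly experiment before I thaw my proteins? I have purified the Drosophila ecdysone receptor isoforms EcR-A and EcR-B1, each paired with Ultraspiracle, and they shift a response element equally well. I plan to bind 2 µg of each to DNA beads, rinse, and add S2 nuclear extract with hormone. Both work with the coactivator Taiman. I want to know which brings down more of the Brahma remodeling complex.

Give each isoform its own input, chosen by how much Taiman it recovers in the complete pulldown. Equal gel shifts cannot set that amount. Coactivator recovery can peak and then fall as receptor increases, even on rinsed beads with DNA to spare, and two optima can lie several-fold apart. At 2 µg, your better recruiter might look worse.

Fix the DNA, extract, hormone, volume, timing and washes. Run twofold steps from about 0.06 to 4 µg, plus beads without receptor. Blot for Taiman, another known coactivator, the EcR common region and a receptor-independent DNA-binding protein as a loading control. Take the lowest input giving nearly maximal Taiman above background, extending the range if an endpoint wins. Confirm that the other coactivator recovers well there.

Compare those inputs on one gel, using three independent pulldowns. Report absolute Brahma recovery and (Brahma − no-receptor signal) / receptor left after washing.

Evidence for the decline is narrow, and your curves will show whether EcR behaves this way. Check any isoform difference at adjacent doses and in cells.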